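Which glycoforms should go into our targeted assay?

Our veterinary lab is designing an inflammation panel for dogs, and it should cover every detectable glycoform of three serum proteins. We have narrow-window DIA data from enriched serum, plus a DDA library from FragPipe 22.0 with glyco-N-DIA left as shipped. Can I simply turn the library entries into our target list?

You would inherit a blind spot. As shipped, that workflow omits glycans with no UniMod accession, sometimes approaching half of all identifications. More injections or candidate glycans cannot fill the gap. Compare peptide-glycan pairs before and after export, then add targets from a direct Byonic search of your DIA files, with precursor mass and charge taken from MS1. Expect roughly four times the yield of DIA-Umpire, whereas feeding DIA to MSFragger as DDA finds very little. This is unverified for dog serum, so confirm each target's Y ions and monoisotopic peak.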